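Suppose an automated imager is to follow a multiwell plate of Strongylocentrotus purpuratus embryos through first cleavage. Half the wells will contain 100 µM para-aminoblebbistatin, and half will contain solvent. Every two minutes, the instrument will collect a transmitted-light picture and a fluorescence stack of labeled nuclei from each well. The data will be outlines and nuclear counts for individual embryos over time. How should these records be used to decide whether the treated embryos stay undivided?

Each frame is made by shining light on a living embryo, so every later frame shows an embryo that has received the drug, the earlier exposures and any accompanying heat.

That history can matter. In this species, 5–7 minutes of intense white fiber-optic light makes arrested embryos start constricting, and they can divide without washout. Drug inactivation and heating are both possible explanations. Whether an imager's transmitted light or fluorescence excitation does the same is not established.

A furrow in a recorded well therefore has two possible readings: the block was inadequate, or recording released it. Solvent wells cannot separate these, because they divide anyway. You need treated embryos that differ only in exposure, which leads to these steps.

1. Prepare one treated batch and shield it from light.
2. Split it between a plate that receives the entire acquisition program and a plate kept in darkness.
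3. Hold both at the same temperature, checking for warming inside the instrument.
4. Confirm that solvent-treated siblings have divided, so that an undivided embryo is not simply too young.
5. Score both treated plates at the same time. For each, calculate the escape fraction as the number with pronounced furrows or completed division divided by the number scored. Do not count flattening, slight constriction or a second nucleus as escape, since arrested embryos show these too.

Escape on both plates means that the block fails even without imaging, so check concentration, dissolution and timing. Escape on neither means that the program is usable for viewing. Escape only on the imaged plate implicates the exposure, without telling you its mechanism. In that case, try reducing light and heat, repeat the comparison, and get endpoints from unexposed aliquots.

Accept the movies as records of a maintained arrest only once both plates stay blocked at the settings you will actually use.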